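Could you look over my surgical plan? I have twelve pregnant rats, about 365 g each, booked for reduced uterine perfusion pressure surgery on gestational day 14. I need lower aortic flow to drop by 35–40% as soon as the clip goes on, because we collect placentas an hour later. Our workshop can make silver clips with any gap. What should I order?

Most people would order the customary 0.20–0.23 mm, but that nearly closes the aorta. Expect an immediate flow loss of roughly 85%, despite the often quoted 40%.

Order 0.43 mm, plus 0.38 and 0.48 mm, since the evidence for that starting size is limited. In steadily anesthetized pilot dams, record with a transit-time flow probe below the clip site for ten minutes before clipping and five afterward. Calculate 100 × (1 − flow after / flow before). Widen the gap slightly if the reduction exceeds 40%, and narrow it if it falls below 35%.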